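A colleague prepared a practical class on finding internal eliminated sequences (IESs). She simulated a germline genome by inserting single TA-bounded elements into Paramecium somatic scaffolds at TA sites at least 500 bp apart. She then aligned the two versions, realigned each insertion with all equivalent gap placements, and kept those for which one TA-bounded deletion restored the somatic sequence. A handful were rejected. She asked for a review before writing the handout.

Her filter is appropriate. It loses real elements when two IESs are separated by only a few retained bases, because the aligner merges them into one insertion that no single TA-bounded deletion explains. Rejects then need testing as pairs. Here the elements were placed at least 500 bp apart, which gives the aligner ample sequence to anchor between them, so there is nothing to split. She should compare the calls with her planted coordinates, inspect the rejects for ordinary alignment or scripting errors, and go ahead with the handout.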